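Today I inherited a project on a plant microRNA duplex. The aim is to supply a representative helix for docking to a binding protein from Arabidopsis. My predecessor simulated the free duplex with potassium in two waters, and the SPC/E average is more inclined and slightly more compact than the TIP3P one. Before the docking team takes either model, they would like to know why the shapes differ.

Paired trajectories like these come from builders that select ion parameters along with the water. So my predecessor probably compared two potassium models too. The SPC/E version tends to gather more at phosphates and in the major groove at equal concentration, making it my leading suspect. Inspecting hydration alone would miss that.

I will rerun both originals and add two diagnostic controls with the ion sets exchanged, all with identical boxes and ion numbers. I will average inclination without the outer two pairs at each end and use replicates for error bars.

In each water, I will take inclination with SPC/E ions minus inclination with TIP3P ions. Averaging these gives the ion contribution, and the remaining gap belongs to water. If they disagree beyond noise, the factors interact.

I will also count K⁺ within roughly 3.5 Å of RNA, checking that contacts and inclination move together with the ion set.

The evidence is narrow and may not cover a duplex with mismatches. Even clear controls will not tell me which docking model is more realistic.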